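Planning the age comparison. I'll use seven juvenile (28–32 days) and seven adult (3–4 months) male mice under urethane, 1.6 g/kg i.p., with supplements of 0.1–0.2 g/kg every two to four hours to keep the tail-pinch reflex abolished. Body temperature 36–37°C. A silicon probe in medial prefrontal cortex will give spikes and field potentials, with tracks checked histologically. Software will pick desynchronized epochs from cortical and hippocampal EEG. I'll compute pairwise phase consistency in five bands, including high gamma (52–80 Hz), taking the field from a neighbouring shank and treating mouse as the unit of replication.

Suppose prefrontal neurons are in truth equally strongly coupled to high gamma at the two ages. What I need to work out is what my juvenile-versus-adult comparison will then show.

A false age difference, with temperature, histology and reflexes all satisfactory, would have to arise from something that changes measured phase locking unequally in the two groups.

One route is anaesthetic state. Juveniles and adults may handle urethane differently, and an absent tail-pinch reflex does not guarantee identical cortical activity. However, dosing is adjusted to a common endpoint, and analysis is restricted to desynchronized epochs, which removes the major contrast between slow-wave and activated states. A residual difference would have to alter gamma locking substantially within that selected state. This is possible, but nothing given makes it likely, and cumulative doses and epoch spectra can be compared from the existing records.

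A second route is the field itself. Spike waveforms leaking into high gamma can create apparent locking, and their size could vary with age. Neighbouring shanks are typically about 200 micrometres apart, where a unit's waveform is very small, so the design largely removes this. Conversely, weaker juvenile gamma could make phase estimates noisier and reduce apparent coupling. That would require the signal to approach the recording noise floor, whereas cortical activity at 52–80 Hz is normally well above it by four weeks of age.

The third route is spike number, since firing rates and usable recording time may differ. That would bias a phase-locking value, but pairwise phase consistency has no such sample-size bias. Fewer spikes mainly widen the scatter. Dependence between spikes within bursts can add a little bias, but it becomes small across long recordings containing many separate epochs.

None of these is likely to manufacture an age effect here. If true coupling is equal, the comparison should show similar high-gamma pairwise phase consistency in juveniles and adults, differing only by sampling variation among mice. The plan stands, and the result is best reported as the age difference with its confidence interval, for the desynchronized state under urethane.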